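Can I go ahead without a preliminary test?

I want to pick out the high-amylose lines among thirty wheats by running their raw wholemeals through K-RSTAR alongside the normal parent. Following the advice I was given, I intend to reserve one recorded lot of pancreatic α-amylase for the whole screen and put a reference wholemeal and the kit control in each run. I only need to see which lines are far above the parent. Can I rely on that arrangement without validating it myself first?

Best answer: Yes. Within one lot, high-amylose wheat reads several times higher than its normal counterpart, so this screen needs no comparison of lots. Your plan removes a real problem: swapping only the α-amylase lot can double a raw wheat wholemeal's resistant starch reading while kit controls and purified high-amylose bread wheat starch hardly budge. It does not establish absolute accuracy, but your question doesn't require that. Should you later switch lots or merge results across them, first run each kind of wholemeal with both. For these thirty lines, go ahead as planned.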